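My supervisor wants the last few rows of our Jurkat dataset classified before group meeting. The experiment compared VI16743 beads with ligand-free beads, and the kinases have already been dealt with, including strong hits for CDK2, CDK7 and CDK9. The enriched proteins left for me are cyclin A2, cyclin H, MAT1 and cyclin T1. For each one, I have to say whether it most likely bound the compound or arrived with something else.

This ligand can also enrich BRD2, BRD3 and BRD4 together. If those were my rows, I would mark them as putative direct binders pending competition, despite CDK9, because their bromodomains can accept kinase inhibitors. None of my four proteins has a bromodomain, though, and each is an established subunit of a recovered kinase complex. Assigning them by known interactions is appropriate. I will pair cyclin A2 with CDK2, cyclin H and MAT1 with CDK7, and cyclin T1 with CDK9, and list all four as probable kinase partners captured indirectly.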